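Dear student,

Assigning a protein its place within the chloroplast is usually a matter of tagging it and imaging leaf cells. Yet darkness can leave a membrane protein marooned in the fluid interior, probably because insertion draws on a light-made proton gradient. Imaging more cells would only confirm the wrong place, since replication cannot repair delivery. That brings me to your proposal.

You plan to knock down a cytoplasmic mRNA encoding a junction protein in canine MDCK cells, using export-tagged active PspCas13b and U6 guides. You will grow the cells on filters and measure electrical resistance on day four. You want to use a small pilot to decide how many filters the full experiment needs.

That calculation rests on an effect that requires two molecules to reach the same compartment. If either is detained, every replicate is biased towards inactivity. Your guide may be the marooned party: in human lines, U6 guides stay chiefly in the nucleus, and this limits Cas13b too. Dog cells need checking, but you risk budgeting dozens of filters for an artificially small effect, or abandoning the project.

Unlike the botanist, you need to reclone, so allow time before the pilot. Join the human U1 promoter to a starting adenosine, your 30-nucleotide spacer and the direct repeat, then the native downstream region and 3′ box. Exclude stem-loop 4 and the Sm site. This should provide capped guides that leave the nucleus. Compare knockdown from the two cassettes, each against its own non-targeting guide, and base your replicate count on a pilot with the better one.

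With best wishes for the cloning.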